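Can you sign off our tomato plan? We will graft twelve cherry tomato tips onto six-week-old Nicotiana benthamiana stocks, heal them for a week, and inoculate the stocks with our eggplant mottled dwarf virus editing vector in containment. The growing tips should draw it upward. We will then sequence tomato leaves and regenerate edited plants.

You are committing every plant to one delivery direction on the strength of a transport argument. Such arguments predict where cargo goes, but say little about how widely it establishes after arrival. Your tomato tips might import the vector and still be thinly edited, leaving you to fault the guide.

Tobacco behaves against that expectation with this vector. As the rootstock under an inoculated N. benthamiana scion, it gets about three times the editing it gets on top, probably through more extensive infection. Tomato may differ, so change the plan to find out.

Make six grafts each way, heal for seven days, and inoculate the N. benthamiana partner. Keep leaves and buds on the tomato stocks, then choose by indel frequency in young tomato leaves. Provisionally size the culture for edited shoots at half that frequency, as in tobacco, where infected cells seem to regenerate poorly.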